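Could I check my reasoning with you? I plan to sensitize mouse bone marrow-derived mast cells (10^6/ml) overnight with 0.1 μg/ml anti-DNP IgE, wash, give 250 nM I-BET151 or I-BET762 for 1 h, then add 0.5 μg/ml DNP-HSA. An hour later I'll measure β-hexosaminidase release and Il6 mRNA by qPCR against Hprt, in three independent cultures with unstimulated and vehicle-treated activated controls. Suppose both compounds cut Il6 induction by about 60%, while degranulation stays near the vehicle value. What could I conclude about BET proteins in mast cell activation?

BET proteins bind acetylated histones and help drive transcription of inducible genes, and both of your compounds displace them by occupying their bromodomains. Your two readouts depend on that machinery very differently. β-hexosaminidase is already stored in granules and is released within minutes of IgE receptor crosslinking, with no need for new transcription. The rise in Il6 mRNA, by contrast, requires the gene to be switched on.

With a reduced response, my first thought is whether the drugs could simply be killing the cells. They would have to do serious damage within two hours at 250 nM, whereas BET inhibitors generally affect survival over a day or more. Your own result would also argue against it, since dying cells would hardly mount a normal antigen-triggered degranulation. And because Il6 is measured against Hprt, having fewer cells would not in itself lower the ratio. Toxicity doesn't explain this pattern.

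So I would take the result at face value. Two chemically distinct inhibitors giving the same effect at a modest concentration make a good case that it is on target. Preserved degranulation tells you that IgE binding, early receptor signalling and the secretory machinery are still largely working, which points to an effect further downstream, most plausibly at transcription.

Provided the three cultures agree, you could conclude that BET bromodomain function is needed for full IgE-dependent induction of Il6 mRNA, while acute degranulation is largely insensitive to the same treatment. The remaining 40% of induction could reflect either incomplete inhibition at this dose or a BET-independent component. Both compounds act on BRD2, BRD3 and BRD4, so phrase the claim for the family as a whole: in these mast cells, BET inhibition dampens the early Il6 response while sparing the release of preformed granule contents.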